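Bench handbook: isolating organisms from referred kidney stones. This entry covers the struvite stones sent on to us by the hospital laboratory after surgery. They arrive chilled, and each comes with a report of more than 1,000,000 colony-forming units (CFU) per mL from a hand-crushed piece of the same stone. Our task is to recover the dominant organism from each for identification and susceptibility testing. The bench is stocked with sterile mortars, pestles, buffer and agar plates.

Use ordinary hand grinding for these specimens. The choice of homogenization method matters when a stone yields only a few hundred CFU/mL, as can happen after antibiotics. Cells trapped in coarse particles can then make the difference between a few colonies and none, and brief bead beating is preferable. These stones have already yielded over ten thousand times the plating limit of 100 CFU/mL after hand crushing. Even a hundredfold drop in recovery would leave about a hundred colonies on a plate.

1. Match the specimen to its report and weigh a fragment. This ties the isolate to the right patient and records how much material was used.
2. Grind the fragment in a sterile mortar with 1 mL of sterile buffer, working in a biosafety cabinet. A routine grind releases ample organisms, and the cabinet contains splashes.
3. Put buffer alone through a second sterile mortar and plate it. This blank reveals contamination from the equipment or reagents.
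4. Streak 10 µL of the suspension on blood agar and another 10 µL on MacConkey agar. Streak for single colonies, since an evenly spread sample is likely to grow as a lawn.
5. Incubate at 37°C in 5% carbon dioxide. Inspect the plates the next day, before colonies merge, and keep them for 48–72 hours to allow slower growth to appear.
6. Subculture a well-separated colony of the dominant type. Identification and susceptibility testing both need a pure culture.
7. Compare the identification with the hospital report and any urine culture. Agreement supports the isolate's origin in the patient, while a mismatch calls for a check of the labels and the blank.
8. Record the result as the dominant organism recovered under these conditions. The procedure does not cover anaerobes or some fastidious organisms, so it is not a full inventory of the stone.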